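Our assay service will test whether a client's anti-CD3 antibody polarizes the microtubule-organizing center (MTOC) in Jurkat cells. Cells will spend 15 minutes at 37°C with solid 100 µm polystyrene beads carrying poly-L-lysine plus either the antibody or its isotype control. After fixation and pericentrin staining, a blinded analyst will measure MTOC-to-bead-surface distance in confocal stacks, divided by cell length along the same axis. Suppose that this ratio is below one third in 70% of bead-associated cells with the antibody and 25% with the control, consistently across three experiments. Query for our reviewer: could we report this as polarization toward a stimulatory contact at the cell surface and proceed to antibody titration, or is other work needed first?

The measurement is proximity to a bead, and the claim is movement of the MTOC toward a contact at the cell's edge. These could diverge if cells engulfed the bead, bringing its surface close to an MTOC that had never moved. A solid 100 µm bead, however, is many times the diameter of a Jurkat cell. It presents a nearly flat external surface, so its boundary is a fair marker of the contact.

Cell shape deserves more thought, because anti-CD3 induces spreading, which shortens the raw distance. Dividing by length along the same axis removes proportional flattening. Random positions in a sphere fall in the nearest third about 26% of the time, close to the control, while a hemispherical cell would give about 48%. Shape could thus contribute, but ordinary spreading is an unconvincing explanation for 70%.

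The percentage also includes only cells that stayed attached. Antibody beads might retain a somewhat different population, but poly-L-lysine provides adhesion in both arms, and there is little reason for capture alone to favour so strongly cells whose MTOC already faces the bead. The isotype arm also accounts for contact and nonspecific immunoglobulin effects. Polystyrene can distort confocal images, but the same beads appear in both conditions, and uniform axial scaling cancels in the ratio.

Pericentrin is an appropriate marker, and 15 minutes is a suitable interval for reorientation. Blinding and agreement across three experiments make scoring bias or one unusual preparation unlikely sources of a 45-point difference.

Report this as antibody-induced MTOC polarization toward the stimulatory contact at the cell surface, and proceed to titration. I am confident that the design supports that reading, and no other work is needed first.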